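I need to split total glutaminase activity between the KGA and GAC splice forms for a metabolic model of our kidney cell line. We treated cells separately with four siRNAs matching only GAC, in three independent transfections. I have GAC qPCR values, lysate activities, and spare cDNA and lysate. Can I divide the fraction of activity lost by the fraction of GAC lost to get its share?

Your division holds KGA at 100%, yet nobody measured it. An isoform-specific siRNA often shifts the sibling reproducibly, upward or downward according to the siRNA, though generally less than the target. Rising KGA would make you underestimate GAC's share, and falling KGA would inflate it.

Because the shift cannot be predicted, assay both forms in every sample. With GAC (T) and KGA (S) relative to control, report the skew T/S and fit relative activity = wT + (1 − w)S, where w is GAC's share. This assumes additive activities that track RNA, so check protein levels too.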